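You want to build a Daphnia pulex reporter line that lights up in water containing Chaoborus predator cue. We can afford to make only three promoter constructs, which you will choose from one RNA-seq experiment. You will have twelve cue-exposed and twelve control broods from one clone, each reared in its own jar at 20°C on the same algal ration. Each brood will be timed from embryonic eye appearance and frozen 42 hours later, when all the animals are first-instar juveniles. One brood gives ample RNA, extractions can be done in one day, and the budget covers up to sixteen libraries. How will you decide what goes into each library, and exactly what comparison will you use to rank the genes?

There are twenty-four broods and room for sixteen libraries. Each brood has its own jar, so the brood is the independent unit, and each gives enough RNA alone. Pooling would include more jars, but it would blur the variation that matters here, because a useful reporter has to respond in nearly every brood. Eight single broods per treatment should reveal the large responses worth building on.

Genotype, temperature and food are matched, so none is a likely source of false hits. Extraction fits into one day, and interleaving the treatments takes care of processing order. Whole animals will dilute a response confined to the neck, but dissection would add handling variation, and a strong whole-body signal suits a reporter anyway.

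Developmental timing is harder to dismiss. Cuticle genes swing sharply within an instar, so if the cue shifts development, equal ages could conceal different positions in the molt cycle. What would tell me how close each brood is to molting? Neither the clock nor the instar does, and a mistake could cost all three constructs, since a molt-driven promoter fires without any predator. I cannot work out whether these broods will differ, in which direction or by how much. Their RNA can show it, however, because the chitin synthase kkv and the molting-hormone gene nvd1 are known to rise before a molt.

Measuring phase also spares me from discarding cuticle genes, some of which may build neckteeth. A true responder should still differ between broods at the same phase.

I will keep every extract separate, run qPCR for those two markers on all twenty-four, and make single-brood libraries from the eight exposed and eight control broods that match most closely. Within sub-stages containing replicates of both treatments, I will compare a count model of phase plus treatment against phase alone. Significant, well-expressed genes will be ranked by the lower confidence bound on their adjusted induction. My one precaution is to reject candidates that run high in controls of any phase. I am fairly confident this will find real cue responses, provided the treatments overlap in phase.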